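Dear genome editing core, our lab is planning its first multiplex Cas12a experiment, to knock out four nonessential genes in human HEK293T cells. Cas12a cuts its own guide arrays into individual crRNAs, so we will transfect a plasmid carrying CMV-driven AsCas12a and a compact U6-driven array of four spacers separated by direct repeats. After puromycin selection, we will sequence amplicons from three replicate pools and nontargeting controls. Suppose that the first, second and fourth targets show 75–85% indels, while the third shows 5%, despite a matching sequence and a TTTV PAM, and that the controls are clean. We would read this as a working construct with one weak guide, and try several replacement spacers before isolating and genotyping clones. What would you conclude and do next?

Thank you for laying out the expected results so clearly. The question is whether anything other than a weak guide would explain this pattern and also make replacing the spacer the wrong response.

Poor delivery, selection or Cas12a expression would depress editing at all four targets, so three at 75–85% rule those out. Premature termination deserves a look, because U6 transcription stops at runs of thymidines. However, a terminator in the third spacer would also deprive you of the fourth guide, which works well. The same observation argues against declining expression along the array, and efficient editing by both neighbors makes a general processing failure unlikely.

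The third crRNA could still misfold, perhaps by pairing with its direct repeat, or its target could lie in poorly accessible chromatin. Both fit the results, but new spacers at different sites are the remedy for either, so distinguishing them would not change your next step. You have already excluded a target mismatch and an unsuitable PAM.

Could the guide cut well while the edited cells disappear? Individually nonessential genes can be lethal in combination, and most of your cells carry edits at the other loci. Yet nothing you describe suggests redundant functions, and an efficient guide would often leave a fair number of tolerated in-frame alleles. Weak guides are much more common, and the replacements will themselves expose this possibility if they all fail. Large deletions that escape amplification are also a poor explanation, since active Cas12a would ordinarily produce plenty of small indels alongside them.

Finally, indels in a pool do not establish complete knockout, particularly in HEK293T cells, which are known to carry extra copies of many chromosomes. Your planned clone genotyping addresses that.

We are therefore quite confident in your reading that the construct works and the third guide is weak. Go ahead as proposed: try several replacement spacers in the third position, keep the other three unchanged, and isolate and genotype clones from the array that edits all four targets best.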